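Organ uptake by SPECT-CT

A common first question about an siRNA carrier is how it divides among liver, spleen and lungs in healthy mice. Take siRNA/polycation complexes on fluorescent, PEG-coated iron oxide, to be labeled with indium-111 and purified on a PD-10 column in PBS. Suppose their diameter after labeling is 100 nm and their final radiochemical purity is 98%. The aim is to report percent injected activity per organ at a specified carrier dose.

An organ map describes whatever was injected, and neither figure establishes what that is. With nonradioactive indium standing in chemically for indium-111, this platform has two populations after desalting, one small and one on the micron scale. Radiochemical purity counts metal bound to either. Since aggregates can lodge in pulmonary capillaries, injecting the pool directly risks a lung signal being wrongly credited to the nanoparticles.

Pass the pooled fractions through a sterile 0.22 µm membrane, for which PVDF serves. Roughly 80% is recovered, as a single population near 80 nm. The size correction is dependable, whereas a resulting change in lung uptake is not established.

Next, determine the filtrate's concentration from a fluorescence calibration curve of the same particles. It can be as dilute as roughly a twentieth of the stock, so stock-based volumes would badly underdose. Multiply the dose per kilogram by body mass and divide by the measured value, confirming that the resulting volume is allowed and sufficiently radioactive for SPECT. Express each organ's decay-corrected activity as a percentage of the filtrate activity actually administered.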